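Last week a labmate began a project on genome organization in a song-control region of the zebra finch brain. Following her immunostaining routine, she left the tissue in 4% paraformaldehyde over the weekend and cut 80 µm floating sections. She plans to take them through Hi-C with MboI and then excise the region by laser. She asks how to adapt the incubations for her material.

Most people would keep the sturdy sections, go easy on the detergent, and digest for longer. That leaves the main obstacle in place, because MboI tends to cut poorly in fixed sections thicker than about 10 µm, even overnight. Hers are eight times that. Days in 4% paraformaldehyde are a second obstacle and can block even micrococcal nuclease.

She should begin again with small blocks, fix them in 1% paraformaldehyde at 17°C for 4 h, quench with glycine, and cut at 8–10 µm. Fixed this way, thin sections should tolerate a full hour of 1.2% SDS at 65°C, followed by 15 min of 1% Triton X-100 at 37°C, before overnight digestion.

The thickness guide derives from mouse liver and may shift in finch brain. She should therefore take a range from 8 to 50 µm through digestion and ligation and examine the DNA on a gel. A suitable thickness gives a shortened smear, then a crisp, high band. She must use MboI for this, because with proper fixation micrococcal nuclease works in thick sections too.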